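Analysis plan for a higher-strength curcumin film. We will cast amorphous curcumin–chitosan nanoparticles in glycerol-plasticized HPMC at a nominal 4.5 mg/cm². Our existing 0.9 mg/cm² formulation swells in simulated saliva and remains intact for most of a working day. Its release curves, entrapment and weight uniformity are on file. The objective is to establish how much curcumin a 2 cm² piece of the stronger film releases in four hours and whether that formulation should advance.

Release will be measured directly at 0.9, 2.5 and 4.5 mg/cm². Neither square-root scaling nor constant released mass will serve as a minimum. In a persistent gel, extra amorphous drug can lower the mass released, probably by precipitating internally. That explanation is inferred from narrow evidence.

The assay will accommodate release of only a few percent. Expected concentration is measured payload × area × fraction released ÷ medium volume. Assuming 3.6 mg/cm², 2 cm², 3% and 100 mL gives about 2 µg/mL. Standards will extend well below this, and early samples will be minimally diluted.

We will plot whole curves in percent and mg/cm² and record complete disintegration times. An early plateau or reduced mass at higher loading will prompt assay and X-ray diffraction of spent films. Dose per volume will be compared with measured solubility to exclude medium saturation.

If release collapses, we will move to a faster-disintegrating matrix, starting with hydroxypropyl starch, ahead of any plasticizer or additive changes. The replacement must pass release, content uniformity and storage crystallinity checks.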